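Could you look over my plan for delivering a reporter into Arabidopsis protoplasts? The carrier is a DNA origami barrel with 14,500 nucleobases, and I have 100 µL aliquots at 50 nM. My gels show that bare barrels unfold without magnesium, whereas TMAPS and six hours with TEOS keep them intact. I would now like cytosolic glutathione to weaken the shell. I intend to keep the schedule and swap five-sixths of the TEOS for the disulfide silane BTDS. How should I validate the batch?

Swap all of the TEOS before you validate anything. The remaining sixth can be enough to give a shell that glutathione cannot open. The likely explanation is that TEOS lays down a permanent network ahead of the bulkier BTDS. You also need to change the dose and schedule, because six hours with BTDS alone will not protect the barrels.

1. Work out the amount of nucleobases by multiplying concentration, volume and bases per barrel. Your aliquot holds 50 nM × 100 µL × 14,500, or 72.5 nmol.
2. Prime with six times that amount of TMAPS, which is 435 nmol.
3. Add 125 times the nucleobase amount of undiluted BTDS, about 9.06 µmol, and rotate for four days.
4. Prepare a primed reference with a 15-fold excess of TEOS, about 1.09 µmol, for six hours. Keep some barrels bare as well.
5. Split the samples and incubate for three hours with or without freshly made 10 mM glutathione. Then wash them.
6. Leave everything in magnesium-free Tris-acetate-EDTA for at least three hours, and examine it on a gel or by electron microscopy.

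You want the bare barrels and reduced BTDS barrels to fall apart while the others hold. If BTDS barrels fail without glutathione, raise the dose and extend the reaction. Adding TEOS back could restore protection at the cost of degradability. Keep the chelation step, too, since a reduced barrel can retain silica and still have lost its protection.

Labs have had mixed outcomes, and the warning about mixtures comes from limited work on crystals. Run your proposed blend as an extra lane to see whether it applies to barrels. Passing in buffer does not establish opening inside protoplasts, so check that next.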